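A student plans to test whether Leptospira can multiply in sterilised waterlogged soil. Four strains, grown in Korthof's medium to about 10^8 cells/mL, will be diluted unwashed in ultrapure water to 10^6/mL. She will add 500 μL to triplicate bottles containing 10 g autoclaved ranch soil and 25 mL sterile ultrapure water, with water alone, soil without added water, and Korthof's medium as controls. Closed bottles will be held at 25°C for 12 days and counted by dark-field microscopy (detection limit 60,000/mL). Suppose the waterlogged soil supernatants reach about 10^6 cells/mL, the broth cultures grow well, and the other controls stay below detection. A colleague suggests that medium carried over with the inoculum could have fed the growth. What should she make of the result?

I'll first check that the count really means multiplication. She adds 5×10^5 cells to about 25 mL, giving 2×10^4/mL, below her detection limit. Reaching 10^6/mL is a fiftyfold rise, or five to six doublings. Even if the soil soaked up half the water and left every cell in the supernatant, that would explain only twofold.

Could carried-over medium feed the rest? Leptospires grow on fatty acids from the serum in Korthof's medium, so the suggestion is reasonable. But after the hundredfold dilution, her 500 μL contains just 5 μL of culture, diluted about 5,000-fold in the bottle. If full-strength medium supports roughly 10^8 to 10^9 cells/mL, that trace could support about 2×10^4 to 2×10^5/mL, even if it were fresh. It is already partly spent, so it falls well short. The water control gets the same carryover and stays below detection, which agrees, although ultrapure water is harsh enough that I put more weight on the arithmetic.

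I also note that autoclaving releases nutrients from soil and removes competitors and predators. That could matter considerably in a field, but her question concerns sterilised soil.

She should conclude that these strains multiplied in autoclaved waterlogged soil at 25°C, with the soil supplying nearly all the nutrients. Carryover is too small to explain the result, so she needn't repeat it with washed cells. Growth in unsterilised ranch soil remains a separate question.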